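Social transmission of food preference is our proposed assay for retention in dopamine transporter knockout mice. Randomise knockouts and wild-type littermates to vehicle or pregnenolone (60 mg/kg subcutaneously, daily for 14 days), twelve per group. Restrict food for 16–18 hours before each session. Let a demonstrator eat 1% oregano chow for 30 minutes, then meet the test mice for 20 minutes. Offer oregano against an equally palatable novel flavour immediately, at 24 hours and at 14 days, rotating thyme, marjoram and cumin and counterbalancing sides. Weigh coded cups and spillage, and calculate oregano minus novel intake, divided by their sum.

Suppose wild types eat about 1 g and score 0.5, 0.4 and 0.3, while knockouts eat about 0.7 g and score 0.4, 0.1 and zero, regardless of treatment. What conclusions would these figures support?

A mouse that smells a food on another mouse's breath later favours that food over an unfamiliar one. The score measures how the meal is divided, so zero means indifference and 0.5 means that three quarters of the intake was oregano, whatever the size of the meal.

The knockouts eat about 30% less, which raises the question of whether appetite explains their scores. For that to happen, they would have to eat too little to weigh reliably, or be too uninterested to choose. However, 0.7 g is readily measured with spillage accounted for, and on that same intake they score 0.4 in the immediate test. They can therefore smell the cue, learn from the demonstrator and express a preference. Their intake stays steady while their preference disappears, so appetite does not explain the decline.

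The figures support impaired retention in the knockouts, with largely intact acquisition. Wild types take 75% of their food as oregano immediately, 70% at 24 hours and 65% at 14 days. Knockouts start close to them at 70%, but fall to 55% by 24 hours and to chance by 14 days. The formal comparison is the genotype-by-delay interaction in a repeated-measures analysis of individual scores.

Because treated and vehicle groups behave alike, pregnenolone at 60 mg/kg for 14 days gives no detectable rescue of this deficit and no detectable change in wild-type performance.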